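In transect surveys where observers decide which loosely clustered schools make up one sighting, fewer sightings at a distance need not mean fewer fish recorded. In aerial surveys of juvenile southern bluefin tuna, sightings become fewer and larger away from the line, yet total schools and total biomass stay roughly flat out to 6 nautical miles. The usual reading is that small, distant groups are being missed, and the usual response is to fit a detection function. If the decline comes only from grouping, scaling up the recorded biomass corrects for fish already counted: dividing it by a spurious detection probability of 0.8 adds 25%.

The likely explanation is that spotters split clusters that span the line and lump distant ones together. Alternatively, some distant schools are missed, but extra schools found while flying out to sightings offset the loss.

1. Before fitting a detection function, plot **total schools and total biomass** in equal-width distance bands, alongside the number of sightings and schools per sighting. Use each school's own position where available, and bootstrap transects for intervals. Base your decision on the totals, because regrouping does not add or remove schools or biomass.

2. If sightings fall but the intervals exclude an important decline in the totals, try a **strip transect over the flat range** first, treating all sightings inside it as equally detectable. This is a workable basis for a relative index, though it is not known to be more accurate than distance sampling. Take the width from your own data, and confirm that half that width gives a similar trend across surveys.

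3. Use one boundary rule throughout. A workable rule is to include a whole sighting if any of its schools lies inside the strip. This brings in some biomass from outside, so comparisons between years depend on that share staying similar.

4. Report the result as a relative index. Flat totals do not tell you what fraction of the fish present was seen.

The pattern is known for conspicuous surface schools viewed in calm, clear weather, with a spotter on each side of the aircraft. With other species, platforms or conditions, run the same check whenever observers decide where one group ends and the next begins. If the totals decline, narrow the strip or model detection. If they stay flat while sightings fall, start with the strip.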